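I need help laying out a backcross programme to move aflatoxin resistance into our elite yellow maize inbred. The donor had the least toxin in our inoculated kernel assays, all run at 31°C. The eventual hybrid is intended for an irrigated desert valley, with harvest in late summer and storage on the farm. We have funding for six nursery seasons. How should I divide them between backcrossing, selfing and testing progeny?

Confirm the donor before committing those seasons. Your grain will probably sit above 31°C, and resistance seen there can be gone at 35°C, where Aspergillus flavus still produces plenty of aflatoxin. You could spend years transferring a trait that fails in the valley. How often this happens is unknown.

1. Check local harvest and bin temperatures, and adjust the 35°C treatment accordingly.
2. Assay living, undamaged kernels of the donor, several runners-up, the elite parent and both checks at 31°C and the higher temperature simultaneously. Keep everything else equal, with three or more replicates in each of two runs.
3. Compare log toxin within each temperature and test the line-by-temperature interaction. Checks must separate at 31°C, but their convergence under heat may be real.
4. Choose the donor whose worse mean is lowest. If none holds up, find new donors before crossing.

You could then allot one season to the initial cross, two to backcrossing, two to selfing and one to field evaluation. Keep both temperatures in the progeny assays, so that you select the resistance growers will need.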